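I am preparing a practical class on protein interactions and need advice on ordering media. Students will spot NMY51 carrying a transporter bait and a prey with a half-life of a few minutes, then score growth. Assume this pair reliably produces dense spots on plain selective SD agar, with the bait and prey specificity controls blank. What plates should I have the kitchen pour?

Order plain selective and growth-control SD plates, since your pair already gives a clear, controlled signal on them. Rapid proteasomal destruction of a partner can hide an interaction, and a negative with such a protein would call for a retest with MG-132, DMSO and SDS. Your dense spots show that enough prey is present, whatever its half-life. Have the students spot matched dilutions of the pair and controls, check that all strains grow on the control plates, and score the selective plates as usual.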